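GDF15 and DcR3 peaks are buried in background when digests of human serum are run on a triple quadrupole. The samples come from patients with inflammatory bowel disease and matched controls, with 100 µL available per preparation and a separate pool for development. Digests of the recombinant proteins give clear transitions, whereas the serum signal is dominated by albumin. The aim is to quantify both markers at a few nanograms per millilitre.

The usual fix is to dilute in buffer, perhaps with urea, and precipitate with 50% acetonitrile, but both the diluent and the percentage are wrong. Albumin needs about 60% to precipitate thoroughly. With PBS or phosphate present, the markers start leaving solution at lower percentages, so no setting separates them cleanly. With water, they remain soluble at about 60–65%. Treat ammonium bicarbonate as suspect too, although its effect is unconfirmed.

1. Dilute 100 µL of serum with 100 µL of pure water. This choice matters most. Leave out urea, since acetonitrile already loosens protein structure and urea may keep albumin in the extract.
2. Add 300 µL of acetonitrile and mix to give 60%.
3. Hold the tube in an ultrasonic bath at 20 °C for 10 minutes.
4. Pellet the precipitate at 12,000 × g for 10 minutes.
5. Transfer the supernatant and dry it under vacuum. Expect around 40 µg of protein, with most abundant proteins reduced by about 95%.
6. Allow for a size-exclusion step before digestion if you need to approach 1 ng/mL.

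Before using patient samples, confirm the window at this exact dilution. Serum contributes salt of its own, and the salt effect has only qualitative support. Prepare the pool at every fifth percentage point from 45% to 70%. Examine each pellet and supernatant on a stained gel, and blot separately for GDF15 and DcR3, because the stain cannot show their loss. Select the lowest percentage that clears albumin and keeps both. If none does, try extra water first.

Finally, add intact markers to serum before precipitation and to a parallel supernatant afterwards. Subtract the unspiked signal from each and divide the first by the second to obtain recovery. Labelled peptides introduced later cannot account for this loss. Single measurements may vary by about a third and may agree only moderately with ELISA, so validate each marker on its own.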